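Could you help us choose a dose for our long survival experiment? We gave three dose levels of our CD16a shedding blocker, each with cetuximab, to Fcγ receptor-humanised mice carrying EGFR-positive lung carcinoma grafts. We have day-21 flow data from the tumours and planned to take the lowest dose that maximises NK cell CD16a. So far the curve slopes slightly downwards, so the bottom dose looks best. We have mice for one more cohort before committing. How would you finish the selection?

Base the dose on protection of blood NK cells, and set the tumour curve aside. Tumour NK cells and macrophages can have lower CD16a under a working combination, probably because engagement and cytokines affect its synthesis and internalisation. Maximising that signal could lead you to the dose that blocks least.

1. Assign about 7–10 mice each to isotype, cetuximab alone and cetuximab with each blocker dose. Add blocker alone if you can. Keep the cetuximab dose fixed. A workable schedule is 0.1 mg on days 5 and 6, then weekly, with the blocker given on the same days.
2. Confirm beforehand that your anti-human CD16 clone does not compete with the blocker, since competition could itself produce a downward curve.
3. On day 21, collect anticoagulated blood, lyse red cells and stain promptly in the cold.
4. Gate live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells and keeping CD16 out of the gate. Set positivity with a fluorescence-minus-one control and calculate 100 × CD16a⁺ NK cells / all NK cells per mouse.
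5. Check that cetuximab alone is clearly below isotype. Without that loss, this readout cannot rank your doses.
6. From the group means, calculate the fraction rescued as (combination − cetuximab) / (isotype − cetuximab), with a confidence interval. Take forward the lowest dose at which rescue levels off. Use this cohort to set acceptance limits for later work.

If blood gives an unclear answer, stimulate NK cells with PMA and check that the blocker both preserves surface CD16a and reduces soluble CD16a. Cells expressing non-cleavable CD16a can reveal whether the blocker itself dims staining.

The evidence for the difference between blood and tumour is limited to one blocker, model and time point, so recheck it if you change the partner antibody. Rescue in blood shows that a dose is active in the animal, and your survival experiment must still establish its benefit.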